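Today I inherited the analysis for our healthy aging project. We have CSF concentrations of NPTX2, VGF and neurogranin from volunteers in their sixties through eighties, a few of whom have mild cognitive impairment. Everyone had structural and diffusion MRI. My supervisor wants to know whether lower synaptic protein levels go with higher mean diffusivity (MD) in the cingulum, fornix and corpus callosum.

Most people would threshold on fractional anisotropy, regress MD on protein, age and sex, and add white matter volume to cover atrophy. That leaves an alternative standing. Someone with big ventricles may have both more dilute CSF and more fluid mixed into white matter voxels. I could get low protein with high MD without any synaptic connection.

So my priority is a ventricular covariate. I'll regress total ventricular volume on intracranial volume, save the standardized residual as V, and plot it against each protein and regional MD. Then I'll run all nine protein and tract models twice on the same volunteers, adding V the second time. Neurogranin's behavior won't tell me about VGF's.

My table needs both slopes, their confidence intervals, and 1 − (slope with V / slope without V). A lost significance star might only mean poorer precision. I'll also repeat everything without the impaired volunteers.

I can call stable slopes independent of ventricular size. Much smaller ones I'll call inseparable from enlargement. I can't call them artifacts, because V also carries real neurodegeneration.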